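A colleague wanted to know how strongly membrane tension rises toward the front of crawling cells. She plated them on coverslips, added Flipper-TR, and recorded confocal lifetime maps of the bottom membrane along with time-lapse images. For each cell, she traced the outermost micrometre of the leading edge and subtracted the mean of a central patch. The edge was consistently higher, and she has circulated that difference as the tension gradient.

The traced band needs to move before this number can be interpreted. On glass, the outer 1–2 µm reads high even where an edge is retracting or actin is arrested. The likely reason is that the optical section there includes free membrane, whose lifetime is about 0.25 ns above that of adhered membrane. Since the real gradient totals only about 0.2 ns, her subtraction could roughly double it, or produce one in a cell that has none.

Her existing images are enough to fix this. She should assign front and rear sectors from edge motion and average lifetime in 0.5 µm bins of distance d from the outline. The point where the pooled rear profile levels off, often 2–3 µm, sets how much to discard at both ends. She should then fit τ(d) = a − G·d from there to about 10 µm and report G.

Protrusion gives a long, nearly linear decline at the front, while the rear should be flat. These limits are working choices, so she should verify that G holds when the cutoff moves 1 µm inward.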